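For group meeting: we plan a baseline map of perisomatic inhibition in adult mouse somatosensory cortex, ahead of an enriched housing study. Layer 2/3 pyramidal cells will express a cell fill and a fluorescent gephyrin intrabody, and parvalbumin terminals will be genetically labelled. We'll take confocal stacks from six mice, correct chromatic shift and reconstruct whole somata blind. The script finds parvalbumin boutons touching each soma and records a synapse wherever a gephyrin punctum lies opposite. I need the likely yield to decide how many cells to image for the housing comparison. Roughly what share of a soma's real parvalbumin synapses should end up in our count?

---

Gephyrin is the standard marker of inhibitory postsynaptic sites. The usual assumption would be that nearly every parvalbumin synapse has it. That would put your yield near 80 to 90 percent after imaging losses.

Could the yield be far lower? I first consider the optics. Axial blur will merge some puncta at the top and bottom of each soma. But you correct chromatic shift and reconstruct whole cells, so I expect modest losses there. Passing axons can mimic contacts, but they add false candidates without removing real synapses.

Does every real synapse hold enough gephyrin to see? I doubt it. Mature parvalbumin synapses are rich in GABA-A receptors containing the alpha1 subunit. Those receptors can cluster with little gephyrin. Perisomatic sites on pyramidal cells also have the dystrophin and dystroglycan complex, which offers another way to organise the synapse. So a working contact could have a faint punctum or none, though labs' results differ on how often this happens. The intrabody reports only the gephyrin that is present, and your script would reject that contact.

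Which picture suits adult cortical somata? I think the second does, because these are the very synapses where that alternative machinery is concentrated. Blinding won't recover them, and neither will more cells.

Does it matter if both housing groups lose some? It does if the loss differs. Gephyrin clustering changes with activity. Enrichment could push existing synapses across your threshold and appear to create new ones.

For planning, I would assume that you count roughly half to two thirds of the real synapses. I am fairly confident of a substantial undercount, but that range is a judgement. In the baseline mice, stain a subset for the gamma2 receptor subunit and measure how many receptor-positive parvalbumin contacts the script captures. Then size the housing study from that yield and the variation between mice, keeping the receptor-based count as a second outcome.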